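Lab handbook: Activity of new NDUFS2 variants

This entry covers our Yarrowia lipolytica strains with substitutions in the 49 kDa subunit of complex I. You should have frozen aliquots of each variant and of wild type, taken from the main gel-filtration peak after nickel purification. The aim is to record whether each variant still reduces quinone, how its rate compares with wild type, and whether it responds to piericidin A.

1. Use deamino-NADH (dNADH), even for clean-looking enzyme. The alternative dehydrogenase NDH2 co-purifies unpredictably and makes dead variants look active and resistant with NADH. It essentially ignores dNADH.
2. Check SDS-PAGE for an extra band near 60 kDa, since native gels can hide NDH2.
3. Mix 0.5 µg/mL enzyme and 200 µM decylubiquinone in 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS at 32 °C. Prepare wells with and without 1 µM piericidin A to test sensitivity.
4. Start with 200 µM dNADH. Run NADH in parallel, because insensitive activity unique to NADH exposes contamination.
5. Follow A340 minus A380. Calculate µmol/min/mg as |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path length in cm × 0.0005 mg/mL).
6. Measure inhibited wild type with dNADH as your baseline, because inactive enzyme can still read about 0.5 µmol/min/mg. Titrate piericidin if a variant's inhibited rate clearly exceeds it.
7. Never normalize baseline-level rates to complex I content, because this turns background into apparent activity.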